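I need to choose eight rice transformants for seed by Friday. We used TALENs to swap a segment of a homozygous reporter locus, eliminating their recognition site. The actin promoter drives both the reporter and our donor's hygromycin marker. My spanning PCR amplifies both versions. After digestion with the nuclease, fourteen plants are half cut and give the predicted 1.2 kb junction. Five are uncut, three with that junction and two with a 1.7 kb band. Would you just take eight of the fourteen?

I would take all five uncut plants and only three of the fourteen. Complete resistance probably reflects vigorous early cleavage, which gives replacement its best chance of reaching seed. The 1.7 kb bands could be donor joined to donor, but could equally plausibly be real targeting with one end-joined border, so keep them.

The fourteen are less promising than they appear. Your marker's actin promoter lets recombined donor form the junction and insert at random, and chimeric plants can give the same gel pattern.

First map your primers against the entire construct, and verify that starting-line DNA digests completely in the same run. Then self the eight and genotype about a dozen offspring apiece, or more for suspected chimeras. Seek junction-positive offspring that fail an original-allele PCR, and sequence their spanning product to establish that it is purely donor-derived. Finish with a DNA blot and long-range PCR covering both borders.

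Treat this as a sensible bet based on sparse evidence. Some resistant plants may simply carry two end-joining mutations.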